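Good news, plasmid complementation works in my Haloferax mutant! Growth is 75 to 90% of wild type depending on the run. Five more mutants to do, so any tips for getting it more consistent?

Nice result! My best bet for the scatter is the state of your starter cultures, followed by evaporation. Recovering 75 to 90% is respectable for plasmid complementation, provided the mutant with empty vector is clearly worse.

Here is what I would standardise, in order:

- Start from fresh colonies and grow two successive precultures, then inoculate from mid-exponential phase at the same OD, around 0.02 to 0.05. Stationary cells give variable lags.
- Limit evaporation, which concentrates an already salty medium at 42 to 45°C. In microplates, fill the outer wells with water, seal the lid edges and vary strain positions. In flasks, keep the volume and shaking fixed.
- Make one batch of salt water and medium components for all five mutants, since batches can differ in growth.
- Give the wild type and mutant the empty vector, so that everything shares the same marker, burden and medium. With pyrE2, use Hv-Ca without uracil. If you use novobiocin, keep its concentration identical.
- If your promoter is p.tnaA, fix the tryptophan concentration from the preculture onwards. Try 0.25, 0.5, 1 and 2 mM once, since too much expression can hurt as well as too little.

To find the source quickly, run three independent transformants in triplicate on two days. Scatter among replicate wells points to evaporation or position, shifts between days point to precultures or medium, and a consistently odd transformant needs its plasmid checked. Compare exponential growth rates with the wild type from the same run, as final OD is more sensitive to changes in cell shape.

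For the new mutants, confirm that each deletion is complete using PCR with primers inside the gene before transforming. Haloferax is highly polyploid, and leftover wild-type copies can masquerade as rescue.

If one stays stubbornly partial, try its native promoter and check whether the deletion affects a downstream gene. Restoring the gene on the chromosome by pop-in/pop-out is the fallback when you need native dosage.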